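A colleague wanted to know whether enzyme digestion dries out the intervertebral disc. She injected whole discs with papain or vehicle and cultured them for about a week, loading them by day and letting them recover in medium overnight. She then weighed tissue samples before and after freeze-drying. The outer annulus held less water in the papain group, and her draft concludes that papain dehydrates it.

The draft assumes that the controls stayed unchanged. However, the outer annulus can swell in medium, so treated tissue may look dry while remaining near its native water content. Evidence for this is limited and labs disagree, so she should check it with a pilot comparing fresh and vehicle discs.

She should then randomize each animal's discs to day 0, vehicle and papain groups, wash them identically, and sample the day 0 discs on the day of dissection. For each region, she should calculate water (%) = 100 × (wet − dry)/wet and estimate all three pairwise differences, accounting for animal and adjusting the confidence intervals for multiple comparisons.

Dehydration is supported if papain tissue falls below day 0. If vehicle tissue rises while papain tissue matches day 0, the treated discs lacked the swelling seen in culture, which does not demonstrate protection. A match requires the interval to fit within a margin chosen beforehand. If vehicle tissue rises and papain tissue falls, she should report both contributions.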